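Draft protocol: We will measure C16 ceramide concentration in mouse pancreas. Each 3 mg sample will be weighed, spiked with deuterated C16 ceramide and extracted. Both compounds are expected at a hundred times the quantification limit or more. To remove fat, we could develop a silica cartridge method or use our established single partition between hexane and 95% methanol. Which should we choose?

Comments: Unequal tissue pieces need not concern us, since each is weighed. The discarded layer is more interesting, because purification can carry off the target, much as rinsing roots dislodges the bacterial films one meant to count. Indeed, 5% water more than halves ceramide signal relative to anhydrous methanol, whereas 2% costs about a quarter and already removes most fat.

To bias this answer, however, the loss must change the analyte-to-standard ratio or make a peak unmeasurable. The labelled twin is present beforehand and partitions alike, and both peaks have ample margin. Keep the established method.

1. Spike, extract and dry as drafted.
2. Vortex with 2 mL of hexane and 1 mL of 95% methanol, then centrifuge.
3. Dry and reconstitute the lower layer, and calculate concentration from the peak ratio and tissue weight.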